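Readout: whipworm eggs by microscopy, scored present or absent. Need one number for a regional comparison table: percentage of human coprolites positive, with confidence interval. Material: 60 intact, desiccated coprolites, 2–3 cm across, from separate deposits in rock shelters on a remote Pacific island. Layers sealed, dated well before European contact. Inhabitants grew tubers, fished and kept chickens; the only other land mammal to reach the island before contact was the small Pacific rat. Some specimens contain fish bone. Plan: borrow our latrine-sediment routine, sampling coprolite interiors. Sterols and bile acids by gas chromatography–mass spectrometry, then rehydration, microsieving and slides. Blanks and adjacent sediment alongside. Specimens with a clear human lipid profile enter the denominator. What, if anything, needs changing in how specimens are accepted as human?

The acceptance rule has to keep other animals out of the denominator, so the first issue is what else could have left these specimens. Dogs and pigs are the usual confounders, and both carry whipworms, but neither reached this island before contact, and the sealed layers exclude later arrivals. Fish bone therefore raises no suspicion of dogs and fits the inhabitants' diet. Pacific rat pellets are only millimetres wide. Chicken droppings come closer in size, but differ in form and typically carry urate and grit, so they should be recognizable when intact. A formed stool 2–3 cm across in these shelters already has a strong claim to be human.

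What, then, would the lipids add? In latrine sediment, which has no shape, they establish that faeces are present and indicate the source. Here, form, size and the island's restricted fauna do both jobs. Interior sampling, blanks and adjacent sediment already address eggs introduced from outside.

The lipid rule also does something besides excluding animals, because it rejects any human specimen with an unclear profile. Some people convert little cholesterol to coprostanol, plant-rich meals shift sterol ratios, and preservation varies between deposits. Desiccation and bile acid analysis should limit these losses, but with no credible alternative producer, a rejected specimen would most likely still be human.

What matters is whether losing such specimens would distort the percentage. For that, rejections would have to be both numerous and strongly associated with whipworm eggs. These coprolites are intact, dry and sampled from the interior, all of which favours lipid survival, and bile acids supply evidence that does not depend on coprostanol conversion. Acceptance also takes no account of the slides. Nothing described suggests heavy or selective loss.

A few exclusions would cost little precision. With 55 specimens instead of 60, the interval near 50% prevalence would widen by only about half a percentage point on each side. In return, every counted specimen has chemical support for an attribution that would otherwise rest on appearance and context, which is useful in a table comparing different sites.

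The rule would be unsafe if another animal could leave a stool of this size with a human-like profile. With dogs and pigs absent and the layers sealed, there is no credible candidate, so a clear profile is sufficient.

Nothing needs changing in how specimens are accepted. Run the lipids, microscopy and controls as planned, and report the percentage positive among those with a clear human profile, with a 95% Wilson interval.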